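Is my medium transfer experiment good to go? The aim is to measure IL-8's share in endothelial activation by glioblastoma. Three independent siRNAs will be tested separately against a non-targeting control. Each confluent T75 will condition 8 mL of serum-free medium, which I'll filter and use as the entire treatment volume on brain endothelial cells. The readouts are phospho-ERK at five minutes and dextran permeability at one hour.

Best answer: The usual objection is off-target silencing, but your three independent siRNAs give you a check on that.

I'd look instead at your comparing everything at one extreme of the assay's range. Where even a diminished activity earns the top score, normal and impaired samples tie. People who study membrane rafts know this from detergent extraction. In the cold, weakly and strongly associated proteins both stay insoluble, and it takes an intermediate temperature to tell them apart.

Your extreme is full-strength medium. Glioblastoma medium can still activate endothelial ERK when diluted fiftyfold, so after knockdown the remaining IL-8, helped by factors such as Gro-α and VEGF, probably still saturates the cells. You would underestimate IL-8's share, perhaps as zero.

So add one pilot, because even a good knockdown may show only in diluted medium. Test the control undiluted and at 1:5, 1:20, 1:50 and 1:100, and keep going if the response hasn't fallen. For each readout separately, choose a dilution slightly below the plateau but well clear of baseline. Around 1:20 is a sensible start, which for a 12-well plate means 50 µL of conditioned medium in 950 µL of serum-free medium. Fix the choice before your replicates, and dilute control and knockdown media identically.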